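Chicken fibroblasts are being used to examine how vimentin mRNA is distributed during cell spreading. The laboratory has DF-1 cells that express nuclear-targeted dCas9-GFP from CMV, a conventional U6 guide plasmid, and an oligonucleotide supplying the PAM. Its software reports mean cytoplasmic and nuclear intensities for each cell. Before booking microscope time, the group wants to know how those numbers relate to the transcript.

Begin by dividing the fluorescent protein into pools. Suppose a fraction f carries guide, and a fraction b of that pool has accompanied mRNA into the cytoplasm. A further fraction L of the total has leaked out nonspecifically. The cytoplasmic share is then c = fb + L.

After background subtraction, the ratio of cytoplasmic to nuclear mean intensity is approximately R = k × c/(1 − c), where k reflects compartment geometry.

Vimentin abundance enters only through b, which cannot exceed one. The specific contribution is therefore capped at f, and f is capped by the number of guides per dCas9. With strong CMV expression and a solitary U6 cassette, that cap can be too low for any visible labeling.

Two actions follow. Increase f by cloning three to six whole units, each comprising promoter, spacer, scaffold and terminator, into one vector. Where possible, also reduce total dCas9 with a titratable promoter, which both raises f and shrinks L.

This simplified model cannot predict the best count for avian cells. Measure R at one, three and six copies, and look for a widening gap over equivalent non-targeting constructs.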